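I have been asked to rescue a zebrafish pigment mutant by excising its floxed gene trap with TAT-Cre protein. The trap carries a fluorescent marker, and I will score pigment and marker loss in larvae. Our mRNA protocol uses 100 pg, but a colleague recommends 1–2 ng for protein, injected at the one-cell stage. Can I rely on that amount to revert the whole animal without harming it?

If I stayed at 100 pg, I would deliver too little Cre and could mistake a failed excision for a failed rescue. On a ubiquitous reporter, that much TAT-Cre gives no detectable recombination, and 0.5 ng gives mostly mosaics. Around 1 ng, early health matches controls and about two thirds of carriers end up healthy and fully converted. So the advice is sound, although I will still have some mosaics to remove.

I am less sure that the number fits our protein and this trap. It is also a nominal amount, and the real need might be twice as much. Jumping to 10 ng would buy complete conversion of healthy larvae at the price of being left with only half the embryos.

I will make 2 nL at 1 µg/µL my first choice, injected into the cell, and run it with 0.5, 1 and 5 ng and mock-injected siblings. I will check health on day 1, then pigment, marker loss and PCR for the intact trap on day 4. The dose giving the most healthy, completely reverted larvae goes into the rescue experiment.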